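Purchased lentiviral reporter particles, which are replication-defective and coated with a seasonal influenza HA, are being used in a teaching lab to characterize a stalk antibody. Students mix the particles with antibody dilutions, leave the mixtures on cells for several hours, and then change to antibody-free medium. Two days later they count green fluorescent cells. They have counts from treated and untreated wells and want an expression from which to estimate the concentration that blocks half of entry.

The right expression follows from what must happen for something to be counted. With replicating influenza scored as multicellular foci, virus must enter a cell and then spread to its neighbors. A stalk antibody can act strongly on that second event, so it belongs in the overlay, and changing to antibody-free medium can greatly understate its potency.

These particles are replication-defective. A transduced cell makes fluorescent protein but releases no infectious progeny, so there is no spread term in the count.

Let U be the number of particles that would successfully transduce untreated cells, and let f(c) be the fraction that still do so at antibody concentration c. Cell division multiplies the green cells by a factor g common to all wells. At a dose low enough that few cells receive two particles, G(c) = U × f(c) × g. Dividing by the untreated count cancels U and g, leaving G(c)/G(0) = f(c).

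The ordinary calculation is therefore correct. Keep the medium change, fit 100 × [1 − G(c)/G(0)] against log concentration, and report the midpoint as the EC50 for entry.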